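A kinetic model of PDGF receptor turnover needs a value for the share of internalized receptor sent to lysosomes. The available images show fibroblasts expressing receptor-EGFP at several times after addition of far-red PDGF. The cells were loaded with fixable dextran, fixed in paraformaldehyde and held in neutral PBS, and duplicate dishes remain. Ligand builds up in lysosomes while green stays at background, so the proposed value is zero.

Start from what the camera records. Background-subtracted green intensity is I = kNf, where N counts intact tags, k is the signal per fluorescent tag, and f is the fluorescent fraction. For EGFP, f ≈ 1/(1 + 10^(6 − pH)), giving 0.03–0.09 at pH 4.5–5 and 0.96 at pH 7.4.

A small I therefore implies a small N only if f is high. Fixation and neutral storage do not guarantee that, since lysosomal GFP can stay masked through both. Residual acid is a plausible cause with little direct support, so test for masking instead of dividing by a guessed f.

At each time point, expose a duplicate dish to saponin (0.25 mg/mL in neutral PBS, 20 minutes, room temperature). Measure I within dextran outlines in treated and untreated dishes, using neutral buffer and unchanged settings. A gain reveals hidden tag and rules out zero delivery, so fit the model to the permeabilized values.

Finally, N excludes digested tags. Constrain that loss with lysosomal protease inhibitors and a 24-hour immunoblot series before settling the sorting parameter.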